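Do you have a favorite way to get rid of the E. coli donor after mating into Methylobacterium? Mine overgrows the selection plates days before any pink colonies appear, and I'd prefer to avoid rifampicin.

My first choice is mineral medium, such as Hypho, with methanol as the only carbon source, plus your plasmid's antibiotic. E. coli can't grow on methanol. Add about 0.5% v/v once the agar has cooled, wash the mating mix twice in carbon-free medium, and plate several dilutions, since carried-over nutrients and dead cells can feed a donor haze. Bag the plates and allow four to six days at 30 °C. If you currently select on succinate or nutrient agar, this alone may solve it.

If you need richer plates, or your mutants can't use methanol, switch to a diaminopimelic acid (DAP) auxotroph donor such as WM3064 or MFDpir. Supply 0.3 mM DAP during donor growth and mating, then wash and select without it.

Nalidixic acid is another option, as many Methylobacterium strains tolerate it naturally. Spot both parents on 10 to 20 µg/ml first, and remember that gyrA strains such as DH5alpha are resistant.

Whichever you use, start with roughly one donor per five recipients and include donor-only and recipient-only plates. Restreak pink colonies twice, then check for hitchhiking E. coli on LB overnight at 37 °C, adding DAP if your donor needs it.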